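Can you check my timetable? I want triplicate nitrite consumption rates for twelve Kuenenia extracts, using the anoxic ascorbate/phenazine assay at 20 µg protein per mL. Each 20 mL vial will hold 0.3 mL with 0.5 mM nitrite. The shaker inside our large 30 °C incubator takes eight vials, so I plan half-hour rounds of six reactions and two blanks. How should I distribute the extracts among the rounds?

Your whole schedule is built around a device whose benefit has been assumed. Mixing shortens an assay only if the movement of material is what makes it slow. If the catalyst is simply dilute, the reaction needs time, and mixing need not even be neutral.

At your loading, a standing reaction uses roughly 25 µM nitrite in half an hour, just 5% of the total. Don't count on the shaker to improve that. Although extra headspace helps Kuenenia assays, shaking has been observed to slow them. The evidence is limited, and the cause and extent are unknown. Six rounds could leave you with rates that are both noisy and low, obscuring real differences between extracts.

Drop the rounds and stand all 36 reactions, plus enzyme-free blanks, in racks in the dark incubator. Keep the 20 mL vials. Start them in random order, staggered to match your sampling speed, and sample at zero, one, two and three hours. Expect about 150 µM total consumption, and check that the decline is linear, as it can be for four hours without agitation. Plan around the shaker only if testing it against stationary vials shows a real gain.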